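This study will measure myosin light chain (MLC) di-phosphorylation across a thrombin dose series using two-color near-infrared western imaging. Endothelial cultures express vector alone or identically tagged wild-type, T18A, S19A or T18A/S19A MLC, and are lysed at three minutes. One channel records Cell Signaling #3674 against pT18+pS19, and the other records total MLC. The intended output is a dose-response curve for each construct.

The channel ratio will not serve as the di-phosphorylation endpoint. On membranes, #3674 also binds S19A carrying only pT18, regardless of how the signal is imaged. We therefore anticipate signal from wild type and S19A, and none from T18A or the double mutant.

Curves will instead come from 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Before blotting, gels will be washed in transfer buffer with 2 mM EDTA for 30 minutes and without it for 15. Parallel blots will receive #3674, pS19 and total-MLC antibodies.

Vector lanes will identify endogenous bands, and tagged wild type will mark the ascending positions for zero, one and two phosphates. Any S19A signal must align with the middle position, and the double mutant must lack phospho-signal. At each dose, including zero, we will plot the top total-MLC band divided by the sum of all three.

Because prior evidence covers one antibody in porcine aortic endothelium, we will measure the S19A signal's strength without assuming that it matches wild type.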